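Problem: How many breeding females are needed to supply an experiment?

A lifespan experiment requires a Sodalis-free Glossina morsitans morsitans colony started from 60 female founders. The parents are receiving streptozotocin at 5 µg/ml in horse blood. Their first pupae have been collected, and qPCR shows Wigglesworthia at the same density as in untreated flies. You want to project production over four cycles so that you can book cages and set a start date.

The dose of 5 µg/ml lies within the range, 2.5–20 µg/ml, that withers the ovaries and stops deposition after cycle one. Budget for no more than one larva per treated female in total. Multiplying the first yield by four would overstate supply about fourfold. Neither of your observations is reassuring, because the first larva can precede sterility and Wigglesworthia stays normal despite the damage.

Rebuild the forecast as follows.

1. Save the pupae already collected for screening, as these mothers are unlikely to give more.
2. Start newly emerged flies on 0.5 µg/ml in every meal, about every 48 hours. This lets them keep breeding while producing Sodalis-free young. Mate females on day three or four and keep dosing.
3. Record larvae per surviving female beside an untreated cage for at least two cycles. If output stops, examine the ovaries and quantify Wigglesworthia to help separate drug toxicity from symbiont loss.
4. Store all pupae by cycle. Test emerging offspring using single-copy exochitinase qPCR and microaerophilic culture, including untreated positive controls. Check that Wigglesworthia and Wolbachia genome copies per host genome match those of controls of the same age.
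5. Add up the daughters available from cleared cohorts, excluding those used for testing, and divide by the number of starting mothers. Divide 60 by that yield to obtain the mothers required, then add a margin for losses.
6. Cross the cleared offspring among themselves on plain blood. Fix the start date once the next generation also tests negative, and rescreen fortnightly.

The dose guidance derives from a single colony, and the exact point at which toxicity begins is unknown, so base bookings on your own counts.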